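Adding more of a sample also adds more of whatever it is dissolved in, and that can make detection worse. My reading on rapid Nanopore sequencing gives an example. Extra DNA extract can yield a poorer library, because one kit's elution buffer reportedly inhibits the preparation, possibly through its sodium azide. The advice is to cap the volume.

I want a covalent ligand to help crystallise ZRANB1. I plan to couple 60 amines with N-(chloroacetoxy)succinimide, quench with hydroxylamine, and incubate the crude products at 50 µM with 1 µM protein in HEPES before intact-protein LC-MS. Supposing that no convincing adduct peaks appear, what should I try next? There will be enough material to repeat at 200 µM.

Quadrupling a crude product quadruples its companions, so any interference is likely to grow too. My fragments are the DNA, and hydroxylamine is the elution buffer. This quench causes loss of ZRANB1's signal, probably by destabilising the protein, although some related enzymes tolerate it. A stronger dose could leave me with another empty plate and the false belief that nothing binds. I can't borrow the volume cap, either, because no safe hydroxylamine concentration is established.

I'll look at absolute protein intensity first, comparing DMSO, hydroxylamine alone, and quenched and unquenched amine-free mixtures after 24 hours at 4 °C. If my construct is sensitive, I'll stay at 50 µM and drop the quench, provided the unquenched blank is mostly unmodified. If that background is heavy, I'll try less ester or purify the products. The screen will include reagent-only wells, and only compounds that label once, and do so again when purified, will go into crystallisation.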